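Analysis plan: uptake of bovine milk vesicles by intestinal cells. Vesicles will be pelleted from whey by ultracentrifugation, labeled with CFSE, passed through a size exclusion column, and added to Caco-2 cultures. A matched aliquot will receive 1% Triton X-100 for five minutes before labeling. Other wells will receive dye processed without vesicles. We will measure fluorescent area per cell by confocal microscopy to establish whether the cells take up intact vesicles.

Most people would first subtract the Triton wells as background. However, these can stay about as bright as untreated wells despite low dye-only signal, because surviving vesicles and protein aggregates can both bind CFSE and elute together. Evidence for this is limited, so we will compare both eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers will prompt a pilot with more detergent and longer treatment. Fluorescent particles without bilayers will prompt density gradient purification. While the treated signal remains high and unexplained, we will report only cell-associated CFSE-labeled material.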